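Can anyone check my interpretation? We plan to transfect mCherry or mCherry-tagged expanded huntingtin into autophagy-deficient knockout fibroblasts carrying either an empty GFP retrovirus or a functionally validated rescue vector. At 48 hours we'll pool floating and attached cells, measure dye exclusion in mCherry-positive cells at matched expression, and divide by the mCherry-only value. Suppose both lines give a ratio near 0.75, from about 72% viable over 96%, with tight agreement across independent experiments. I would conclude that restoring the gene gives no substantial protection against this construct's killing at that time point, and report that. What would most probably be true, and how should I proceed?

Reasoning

The first issue is whether the assay could have revealed protection. A fall from 96% to 72% viability leaves room for improvement, and tight independent replicates should expose any substantial recovery. An inactive rescue is unlikely because the vector is functionally validated, while the empty retrovirus controls for transduction. Pooling floating and attached cells removes the main route by which deaths would be missed.

Dead cells can leak soluble mCherry and drop out of the positive gate, whereas aggregated huntingtin may stay behind. That could distort the absolute percentages. To conceal substantial protection, however, the distortion would have to differ between lines by just enough to leave both the control and huntingtin values matching, which seems unlikely.

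Expression matching matters more for interpretation. Autophagy could protect by lowering the amount of huntingtin, and comparing equally bright cells would remove that part of the benefit. Yet matching also prevents unequal transfection from masquerading as protection, so it is a reasonable choice that defines the measurement as toxicity at a given protein load. Nor is a null result biologically surprising, since strong transient expression can outpace autophagic clearance over two days.

Most probably, then, the result would mean what it appears to mean: restoring the gene gives no substantial protection against this construct at matched expression at 48 hours. The experiment should go ahead as planned and be reported in those words, with a confidence interval on the difference between lines to show how much protection is excluded.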